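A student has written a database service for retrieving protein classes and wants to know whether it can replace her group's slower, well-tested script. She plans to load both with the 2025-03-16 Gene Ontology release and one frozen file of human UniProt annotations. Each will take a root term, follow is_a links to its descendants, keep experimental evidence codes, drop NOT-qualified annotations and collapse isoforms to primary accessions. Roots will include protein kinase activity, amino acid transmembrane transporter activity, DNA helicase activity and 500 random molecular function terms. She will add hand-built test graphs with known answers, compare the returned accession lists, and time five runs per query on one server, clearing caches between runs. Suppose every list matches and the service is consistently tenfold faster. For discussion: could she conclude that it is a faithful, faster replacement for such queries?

A match between two accession lists shows only that two programs returned the same output, so the first question is whether they could agree without the service working. Many randomly chosen molecular function terms will have no experimentally annotated human proteins, and a broken query could return the same empty list as a correct one. Others will be leaf terms that require no traversal. However, the kinase, transporter and helicase roots have descendants and plenty of annotated proteins. A service that returned nothing, or stopped at the root, would disagree with the script on those queries.

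Agreement could also come from a shared mistake, such as mishandling terms with several parents or retaining negated annotations. The script is already well tested, though, and the hand-built graphs supply answers that depend on neither program. Freezing the ontology and annotation file removes version drift as a source of differences. Following only is_a links and keeping only experimental evidence will omit some real members of a protein class, but both programs are meant to apply those rules. The claim concerns reproducing the script, so biological completeness is not required.

Elapsed time responds to hardware, load and stored results as well as to program design. A service that merely replayed earlier answers could look fast, but caches are cleared between runs and both programs use one server. Background load is unlikely to produce a consistent tenfold gap across roughly 500 queries. Database indexes may explain much of the gain, but that is a legitimate advantage for repeated queries against a loaded release. Skipping necessary work would have shown up as mismatched lists.

None of these risks is likely to overturn the result, and she should go ahead as planned. With the stated outcome, she can conclude with high confidence that the service is a faithful, roughly tenfold faster replacement for this kind of query on the data and server tested.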